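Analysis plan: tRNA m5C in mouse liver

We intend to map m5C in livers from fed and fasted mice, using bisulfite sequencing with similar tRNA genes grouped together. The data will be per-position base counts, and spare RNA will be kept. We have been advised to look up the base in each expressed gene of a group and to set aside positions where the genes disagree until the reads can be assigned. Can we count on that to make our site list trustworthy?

We can count on it to show where one artefact is impossible: if every expressed member encodes C, no misread U can supply the signal. It also keeps untraced signals at mixed sites off the list. It does not prove methylation, since incomplete conversion in stems and over-trimming of leading Ts still cause false retention.

The concern comes from zebrafish TGIRT libraries, where misread U20 probably explains retention in Met-CAT. The effect has not been established in mice, but the lookup is cheap and we will adopt it.

Sites with only C will be scored as C/(C+T) after conversion and trimming checks. Mixed C/U sites will receive neither an m5C call nor a dilution correction until traced. For these, we will sequence spare RNA without bisulfite from both diets and attempt to assign reads using other differences that survive conversion, never C/T differences.

A site will be rejected if U members read as C without bisulfite and alone show C afterwards. Retention in C members with converted neighbours will go forward to an m3C check and independent validation. Sites whose members cannot be distinguished will be listed as unresolved and excluded from the diet comparison.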